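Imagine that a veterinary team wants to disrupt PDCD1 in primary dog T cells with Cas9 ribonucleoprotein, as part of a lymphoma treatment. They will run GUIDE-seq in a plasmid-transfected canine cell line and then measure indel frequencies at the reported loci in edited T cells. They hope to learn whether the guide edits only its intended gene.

These frequencies come only from loci that the cell-line assay nominates.

Would uniformly negative results establish specificity? No. In human CD34+ cells, every cell-line hit can be at background while sites found only by prediction carry indels.

What should the team add? They should include all candidates from a homology search of the dog genome, even those unedited in the line.

How should they test them? They should deep-sequence both lists in replicate dog T-cell cultures edited as for treatment, counting sites reproducibly above same-donor mocks as edited.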